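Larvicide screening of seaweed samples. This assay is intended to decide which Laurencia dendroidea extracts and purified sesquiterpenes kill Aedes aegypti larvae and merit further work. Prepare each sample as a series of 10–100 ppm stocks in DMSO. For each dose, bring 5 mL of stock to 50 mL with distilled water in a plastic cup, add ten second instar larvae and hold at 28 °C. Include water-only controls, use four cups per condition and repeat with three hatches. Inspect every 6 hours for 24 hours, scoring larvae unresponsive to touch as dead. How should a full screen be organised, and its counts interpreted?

Let's work out what is in a cup. We dilute 5 mL of stock to 50 mL, so our 10–100 ppm stocks give only 1–10 ppm of sample, or 0.05–0.5 mg per cup. Beside that we have about 5.5 g of DMSO, which is 10% by volume and at least ten thousand times the mass of the sample.

Can a second instar larva tolerate that? Larvicide assays normally keep solvent at about 1% or less. Ours is roughly 1.4 M, against body fluids of roughly 0.3 osmolar. DMSO permeates tissues, so the osmotic shock may ease, but only as the larva fills with solvent. It barely evaporates at 28 °C, so exposure lasts all day. We should expect heavy, possibly complete, mortality or immobility from DMSO alone, and our touch test scores both as death.

The water controls will look healthy because they contain no solvent. Every sample will then seem active, with little dose dependence, since DMSO stays constant across the series. Adding a 10% DMSO control would reveal this, but we cannot correct for a background that leaves almost no survivors.

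So we should change the dosing before screening, because these counts would mostly measure solvent toxicity. For final doses of 10–100 ppm, we make stocks at 2–20 mg/mL and add 0.25 mL per 50 mL, giving 0.5% DMSO. If 1–10 ppm was intended, we make them tenfold weaker. We check for precipitation and confirm that larvae tolerate this vehicle, then include matched DMSO, water and reference larvicide controls with each hatch. Four cups and three hatches give us 120 larvae per dose. We apply Abbott's correction for vehicle mortality of 5–20%, repeat runs above that, and rank samples by their 24-hour LC50 in final cup concentrations, extending the series downward for potent ones.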